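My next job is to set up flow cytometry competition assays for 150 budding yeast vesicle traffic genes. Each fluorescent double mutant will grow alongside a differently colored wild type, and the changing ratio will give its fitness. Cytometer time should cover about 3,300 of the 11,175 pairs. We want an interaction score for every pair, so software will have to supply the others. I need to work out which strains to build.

About 70% of this map will be empty, and that should drive my design. If it were 40% or less, I'd simply scatter the measurements. Once half or more is missing, though, the same effort can yield better predictions when spent crossing a random reference panel against every gene.

That is true of computationally masked yeast early secretory data filled by regression on similar genes. Whether it applies to new cytometry measurements is an open question, and labs' findings don't line up. Perhaps scattering leaves too few shared partners for recognizing similar genes. Or perhaps the algorithm just handles sparse profiles badly, and another would erase the difference. The same check serves either way.

First, I'll size the panel. The fraction is 1 − √0.70, about 16%, which means 24 genes and 3,300 distinct pairs.

Second, I'll find a densely measured map as close as possible to our genes and readout.

Third, I'll draw 16% of its genes at random and conceal each pair that includes none of them.

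Fourth, I'll conceal exactly as many randomly chosen pairs in a separate copy.

Fifth, I'll fill both with the software we will actually use. I'll include protein interactions and coexpression, since with this much missing they can lift performance by around a fifth or more over similar-gene scores alone. The concealed pairs must stay out of those features, or a database could hand over the answers.

Sixth, I'll correlate predictions with concealed values, and repeat the whole exercise with new draws 30 times.

I should warn the group that either layout will give rough estimates. The correlation above about 0.4 that I'd expect with half measured may be out of reach. If the panel stays ahead across draws, I'll build its strains. If it falls behind, I'll build scattered pairs, and if I can't separate them, I'll build whichever set costs less.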